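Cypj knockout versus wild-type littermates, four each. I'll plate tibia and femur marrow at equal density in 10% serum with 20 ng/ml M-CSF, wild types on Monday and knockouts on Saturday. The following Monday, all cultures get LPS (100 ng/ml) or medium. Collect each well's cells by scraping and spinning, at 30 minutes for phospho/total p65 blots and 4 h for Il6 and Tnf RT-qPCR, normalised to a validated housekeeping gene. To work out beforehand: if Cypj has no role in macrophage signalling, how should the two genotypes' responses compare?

The knockouts will probably look less responsive, with weaker Il6 and Tnf induction and probably less p65 phosphorylation, even if Cypj does nothing. On the day of stimulation, wild-type cultures will have had seven days in M-CSF and knockouts only two.

Would the cultures differ enough in composition to matter? With littermates plated together I would have little reason to expect it, but macrophage differentiation takes roughly six to seven days. Wild-type wells will be mostly mature, adherent macrophages, while knockout wells will still hold many neutrophils, precursors, monocytes and lymphocytes. Scraping and spinning collects that whole mixture. Some of these cells respond to LPS, but with different strength and timing, so the size of the gap is hard to predict. Normalising to total p65 or a housekeeping gene corrects for the amount of material and leaves the cell mixture uncorrected.

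Because genotype is completely confounded with culture age, I should plate both on the same day, differentiate for seven days, confirm similar F4/80 and CD11b staining, and replate equal macrophage numbers before adding LPS. Then no role for Cypj would predict matching responses.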